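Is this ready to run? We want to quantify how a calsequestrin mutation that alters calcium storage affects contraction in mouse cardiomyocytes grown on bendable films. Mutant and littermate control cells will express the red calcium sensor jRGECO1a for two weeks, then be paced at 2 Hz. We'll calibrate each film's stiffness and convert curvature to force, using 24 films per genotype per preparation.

Most people would query film variability, but your individual calibration handles that. I'd look at the long stay of a messenger-binding reporter in every sample. It can change the cells it monitors, especially where that messenger is already misregulated. In the mouse dentate gyrus, strongly expressed slow calcium indicators make neurons excitable enough to cause seizures.

Your jRGECO1a could likewise alter contraction, and unequally between genotypes. GCaMP6f strengthens phospholamban-mutant heart tissues, probably by buffering calcium, while slightly weakening controls. Your mutation might therefore look too mild, though no bias, or the reverse, is possible.

A calcium sensor can partly treat the disease, so first split each genotype into eight untransduced, eight empty-vector and eight sensor films, matching vector doses. Report the mutation's effect from the untransduced films. Across independent preparations, estimate the genotype-by-vector interaction on log force, and drop the extra arms only once its interval excludes a meaningful effect.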